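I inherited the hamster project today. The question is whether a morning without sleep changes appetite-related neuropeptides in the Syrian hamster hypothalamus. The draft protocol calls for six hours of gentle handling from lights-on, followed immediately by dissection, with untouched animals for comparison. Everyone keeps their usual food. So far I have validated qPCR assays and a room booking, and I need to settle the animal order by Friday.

These neuropeptides respond to hunger, so how would I know that sleep was responsible? Available food guarantees little. Mice on this schedule can drop roughly 5% of their weight, and whether they eat normally or over twice as much depends on the lab. With evidence that mixed, I have to check hamsters myself.

I'll pilot both conditions, weighing each animal at dissection hour on two baseline days and again after treatment, then subtracting its baseline mean. Intake needs correcting for crumbs and hoards, and full cheek pouches could distort the weights.

Suppose the handled animals get lighter. Pair-feeding won't be enough, because equal meals can leave the wakeful animal short. I'd add hamsters left to sleep without food, tune that restriction to the same loss, and record their sleep. I could also supplement a deprived group, confirm its weight holds, and give sleeping controls that diet.

Suppose they eat more instead. Then I'd match intake or remove everyone's food, still watching weight for a deficit.

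I'll put most trust in changes that differ from both fed and fasted sleepers and survive supplementation.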